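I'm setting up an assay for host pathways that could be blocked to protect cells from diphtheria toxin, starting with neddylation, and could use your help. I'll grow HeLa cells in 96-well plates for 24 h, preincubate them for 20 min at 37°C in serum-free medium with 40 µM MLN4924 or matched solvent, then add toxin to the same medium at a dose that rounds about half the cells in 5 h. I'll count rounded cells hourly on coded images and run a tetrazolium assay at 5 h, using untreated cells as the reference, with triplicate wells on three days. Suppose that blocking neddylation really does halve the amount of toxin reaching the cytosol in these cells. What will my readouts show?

Scoring by rounding relies on cells that start flat, respond to the toxin and otherwise keep their shape. HeLa cells are well spread and carry the sensitive human receptor, so the question is whether the drug disturbs them. Forty micromolar is far more MLN4924 than you need to block neddylation, and prolonged exposure causes DNA re-replication, shape changes and apoptosis. However, those effects mostly develop over a day or so. To erase the protection, the drug would have to round roughly a quarter to a third of the cells by itself within five hours, which is unlikely even without serum. Drug-only and solvent-only wells in the same serum-free medium will confirm this.

The tetrazolium assay relies on injury lowering the cells' reducing capacity. Diphtheria toxin first stops translation, and a freshly rounded cell can still reduce the dye. At five hours, the signal will probably have fallen by less than the rounding suggests, which narrows your window without reversing the effect.

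You might also wonder whether halving the delivery of a catalytic toxin matters, since the remainder keeps inactivating elongation factor 2. At a saturating dose or late endpoint it might not, but your dose gives half-maximal rounding at five hours, where a change in delivery should show.

I expect the MLN4924 wells to behave like wells given about half the toxin dose. Rounding should start later and stay below the solvent curve, reaching perhaps 25 to 35% at five hours against 50%, as a rough estimate that depends on the steepness of your dose response. The tetrazolium signal should be closer to untreated than with toxin alone, although that difference may be too small to resolve. Treat the rounding time course as your main readout, and include a half-dose toxin control as a benchmark for this partial protection.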